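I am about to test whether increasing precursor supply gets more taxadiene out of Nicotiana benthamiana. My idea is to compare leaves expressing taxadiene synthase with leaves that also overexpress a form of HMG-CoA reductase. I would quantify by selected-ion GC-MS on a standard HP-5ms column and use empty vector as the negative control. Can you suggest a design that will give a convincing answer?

Add a fourth group that receives the reductase and no synthase, using wild-type plants. HMG-CoA reductase, particularly the truncated form, makes this species accumulate a compound of its own that can pass for taxadiene. It comes off HP-5ms only about 0.1 minute earlier, and both give m/z 272, 257, 122 and 107. Your three groups could show a reproducible, severalfold rise with taxadiene unchanged.

Begin with scans covering m/z 30–300, and leave selected-ion monitoring for later. Trace 218, 203, 175 and 147, which distinguish the plant's compound. Check spectra from the front to the back of the peak against both reference taxadiene and your fourth group.

Separation varies with conditions, so test yours by pooling reductase-only and synthase-only extracts. Modify the ramp or swap columns until the pool shows two peaks. Count a gain only when the isolated taxadiene peak increases, has the right full spectrum and depends on the synthase. If you cannot separate them, leave the question open, because subtracting the control assumes that the synthase has no effect on the other compound.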